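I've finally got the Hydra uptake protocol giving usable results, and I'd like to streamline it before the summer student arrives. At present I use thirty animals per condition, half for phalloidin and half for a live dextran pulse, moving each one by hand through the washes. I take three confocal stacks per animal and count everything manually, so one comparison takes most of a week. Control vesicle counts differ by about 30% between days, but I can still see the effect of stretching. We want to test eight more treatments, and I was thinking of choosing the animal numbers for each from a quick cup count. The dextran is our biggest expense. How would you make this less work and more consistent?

I would make dextran uptake your single routine readout, batch the washes and automate the counting. Don't set animal numbers from cup counts, because cups can accumulate when closure stalls, and their abundance doesn't tell you the variability of uptake. In intact Hydra, for example, 50 µM gadolinium chloride markedly increases cups without a matching rise in filled vesicles over a 20-minute pulse, though a modest change is possible and the cause is uncertain. Use your existing dextran data instead, taking the variation between animals within a day and the smallest effect you care about. Budget as many treated animals as controls unless a dextran pilot justifies fewer. Keep phalloidin for following up interesting treatments, which halves the animals immediately.

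Your 30% drift is manageable, since the stretching effect survives it. Run controls every day and compare treatments within that day, including day as a block in the analysis. As a starting point, try about ten animals per condition on each of three days, dropping to five or six if that power calculation allows. Split the eight treatments into two sets of four, each sharing an untreated and a stretched control. Average the stacks from each animal, since they aren't independent replicates. Matching animal size, body region, temperature and time since feeding should reduce the scatter.

For washes, move each group in a small mesh basket between wells, checking once against hand transfer because mechanical disturbance could itself alter uptake. Do the dextran pulse outside the basket in the smallest volume that covers the animals, perhaps 50 to 100 µL, and stagger groups to keep timing exact. Test half your present concentration, and freeze single-use aliquots from one lot rather than reusing the solution.

For counting, write a Fiji macro that subtracts background, applies a fixed threshold and size filter, and reports vesicles per tissue area. Keep acquisition settings constant and validate it against about twenty stacks you have already counted, including stretched and control animals. Those data will also show whether two stacks per animal do as well as three.

Before starting the treatments, have the student reproduce the stretching comparison with coded filenames. That tests both the streamlined protocol and their handling against a result you know.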